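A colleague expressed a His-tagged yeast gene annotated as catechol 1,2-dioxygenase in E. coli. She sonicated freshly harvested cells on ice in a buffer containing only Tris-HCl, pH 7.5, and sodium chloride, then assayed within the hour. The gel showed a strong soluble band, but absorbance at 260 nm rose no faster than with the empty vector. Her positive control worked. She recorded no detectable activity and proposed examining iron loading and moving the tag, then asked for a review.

Her proposal is sound. A soluble but inactive catechol dioxygenase needs a retest when it has been extracted with Roche cOmplete EDTA-free protease inhibitor, which can remove nearly all the activity of a yeast enzyme. EDTA, freezing and a day of refrigeration can also make a working extract look poor. Her buffer held only Tris and salt, however, and she measured fresh material promptly. There is no inhibitor to omit and no storage loss to undo, so she should proceed.

She can measure iron in promptly purified, desalted protein and compare it with the protein concentration. That is more informative than simply adding iron to the assay, since ferrous salts can themselves lower activity. In parallel, she should express an untagged version or move the tag to the other end, then assay fresh extract with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, subtracting the empty-vector rate. Other substrates come next. Her record is accurate for this construct, and the annotation can be judged after those checks.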